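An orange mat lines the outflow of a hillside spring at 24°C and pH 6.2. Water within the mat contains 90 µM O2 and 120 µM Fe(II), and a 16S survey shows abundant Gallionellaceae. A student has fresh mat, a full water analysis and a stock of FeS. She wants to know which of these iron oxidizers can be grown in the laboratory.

A hasty enrichment could label these bacteria unculturable without ever offering them their habitat. Semisolid overlays supply far less oxygen and iron than this spring. In liquid over a flat plug, cells sink with their oxides onto nearly anoxic FeS. They need an FeS-free shelf to land on.

Prepare medium matching the spring's Na, K, Mg, Ca, pH and alkalinity, with ammonium, phosphate, vitamins and trace metals. Set 1–2 mL containing 0.5% agarose in a 10 mL screw-cap tube. Autoclave a 1:1 mixture of FeS suspension and medium with 1.3% agarose. Tilt the tube 45° and set 0.5–0.8 mL on one side, leaving part of the base bare. Add 4 mL of liquid medium under air.

Measure O2 and Fe(II) at this shelf in uninoculated tubes over two weeks, adjusting plug size or liquid depth toward field values. Inoculate with 100 µL of 10^-4 to 10^-6 mat dilutions, incubate for 14 days in darkness at 24°C, and assay shelf precipitates by qPCR. Even this design can miss dominant lineages, so compare cultures with the original survey.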